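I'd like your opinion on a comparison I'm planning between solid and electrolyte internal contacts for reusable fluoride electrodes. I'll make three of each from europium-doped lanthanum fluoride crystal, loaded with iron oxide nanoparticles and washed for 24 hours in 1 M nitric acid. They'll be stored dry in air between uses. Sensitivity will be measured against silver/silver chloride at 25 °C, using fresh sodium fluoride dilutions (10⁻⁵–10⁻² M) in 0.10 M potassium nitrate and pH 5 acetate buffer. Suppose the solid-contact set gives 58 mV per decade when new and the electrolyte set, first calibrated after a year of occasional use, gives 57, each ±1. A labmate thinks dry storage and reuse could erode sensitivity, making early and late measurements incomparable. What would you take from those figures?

The slope reflects fluoride exchange at the lanthanum fluoride surface, with an ideal magnitude of 59.2 mV per decade at 25 °C. The internal contact mainly sets the offset and stability. An inactive membrane would give a flat or erratic response. Neither iron oxide nor the reference electrode could plausibly mimic a near-ideal slope over three decades with ionic strength and pH held constant. At pH 5, hydroxide interference is negligible, and the small fraction present as HF is constant.

Contact type is confounded with age, so the labmate's concern is logically fair. However, the crystal is very insoluble and tolerates dry storage well. Serious surface deterioration or a dried-out contact would produce low slopes or unstable readings, whereas a stable offset shift would leave the slope unchanged. Since the electrolyte set could hardly have started above 59.2, its reading of 57 limits any loss to roughly 2 mV per decade, or 4%.

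Both sets therefore show essentially Nernstian sensitivity, and the 1 mV difference is within the combined uncertainty of about 1.4. Storage and reuse have not materially undermined that comparison. The figures do not rank the contacts or establish the solid contact's durability, which would require recalibrating that set after a year.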